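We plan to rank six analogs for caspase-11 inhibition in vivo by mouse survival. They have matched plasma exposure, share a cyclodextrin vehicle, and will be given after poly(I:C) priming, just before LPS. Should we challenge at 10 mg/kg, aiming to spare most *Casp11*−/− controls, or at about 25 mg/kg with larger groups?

Unequal exposure is the usual worry in a ranking, but yours is matched. Consider instead that you are scoring one protein by an outcome with several requirements. Removing any requirement prevents the outcome, so the score rewards hitting any of them. Here, death at moderate doses can need TLR4 as well as caspase-11, and your winner could simply be the best TLR4 blocker.

Poly(I:C) priming does not by itself make lethality independent of TLR4, so take the higher dose. Pilot around 25 mg/kg in PBS, since the threshold may vary with colony and lot. Choose the lowest dose that reliably brings primed *Tlr4*−/− mice to humane endpoints while *Casp11*−/− mice keep an advantage, and watch beyond 48 hours. Expect only about a quarter of the *Casp11*−/− mice to survive, and don't lower the dose to spread out the ranking. Then test your leading analogs against vehicle in *Tlr4*−/− mice.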